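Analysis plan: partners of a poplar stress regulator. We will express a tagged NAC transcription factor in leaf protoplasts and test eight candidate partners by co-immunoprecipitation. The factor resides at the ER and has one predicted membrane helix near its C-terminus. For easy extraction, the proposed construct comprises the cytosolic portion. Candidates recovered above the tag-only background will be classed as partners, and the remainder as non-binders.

The primary analysis should use the full-length, anchored factor, with a deletion ending just before the helix as its paired comparison. Lettuce LsNAC069, another tail-anchored ER factor, needs its anchor region for interactions both in GAL4 two-hybrid and in plant cells. Should the poplar protein share that requirement, the proposed construct would misclassify real partners. This would hold whether the region provides a contact surface or simply places the protein beside its partners.

Both versions will carry N-terminal tags, and the intact one will retain its native stop. We will check input blots, include tag-only and unrelated-protein controls, perform the precipitation in both directions, and assess co-localization. Any supporting GAL4 test will use the same anchored and deleted pair as preys.

Specific recovery with both versions will be classed as anchor-independent. Recovery with only the intact factor will be classed as requiring the anchor region, provided the deletion is expressed and precipitated. Candidates tested against the soluble portion alone will remain unclassified until they have been run against the full-length factor.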